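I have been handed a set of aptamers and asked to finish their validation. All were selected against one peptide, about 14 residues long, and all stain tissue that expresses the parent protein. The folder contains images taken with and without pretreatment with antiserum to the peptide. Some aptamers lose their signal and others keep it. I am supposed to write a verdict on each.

A quick verdict of "off-target" for those that keep staining could throw away good reagents. It assumes that the serum covers the whole peptide. Yet a linear epitope can be just seven or eight residues, and the immune response may have ignored a stretch that aptamers bind readily. Extra serum would only add more of the same antibodies.

So my main question is whether antibody and aptamer fit on the peptide together.

1. I will capture antibodies from the same serum on protein A beads and wash them.
2. Half will get 3 µM peptide for an hour, and half will get none. Three washes should leave only antibody-bound peptide. Pre-immune beads will reveal nonspecific sticking.
3. Each aptamer goes separately onto both halves at 1 µM for an hour, with a blocked aptamer as my negative control.
4. After three more washes, I will elute with 0.15 M NaOH and neutralise with equimolar HCl.
5. I will quantify replicates by real-time PCR against a standard curve, then divide copies with peptide by copies without.

There is no fixed cutoff. I am looking for clear enrichment while the blocked control stays near background.

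That still leaves the tissue signal to explain. I will pre-incubate 250 nM aptamer with a 50-fold molar excess of recombinant target and stain with the mixture. Its signal should drop, while that of an aptamer against an unrelated protein should hold. A pull-down from homogenate, followed by an antibody blot, will check recognition of endogenous protein. If staining patterns differ, I will see whether heat-induced antigen retrieval brings them together, since epitope exposure varies.

If the tests agree, I keep the aptamer and write "consistent with an uncovered epitope". Failure with working controls makes off-target binding likelier. For now, my verdict is "unresolved". Evidence on how often sera leave such gaps is thin, and these tests neither map epitopes nor exclude additional targets, so I will also ask about knockout tissue.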